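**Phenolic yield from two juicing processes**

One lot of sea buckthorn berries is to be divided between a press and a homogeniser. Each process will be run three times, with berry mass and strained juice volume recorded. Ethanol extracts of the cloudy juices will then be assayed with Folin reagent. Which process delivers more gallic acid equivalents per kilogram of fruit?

Yield is Y = CV/m, where C is the measured juice concentration, V its volume and m the berry mass.

For this juice, C depends on when the extract is cleared. Nylon filtration or fast centrifugation before the reaction leaves a fraction f, roughly two thirds to four fifths, of the reading obtained by filtering afterwards. Conventional preparation therefore gives:

Observed yield ratio = (Y homogenised / Y pressed) × (f homogenised / f pressed).

Because f differs among samples, the second factor cannot be assumed to cancel, and it could conceal a modest advantage. Postponing clarification removes that factor.

Accordingly, strain both juices through 400 mesh cloth and sonicate 1 mL portions with 4 mL of absolute ethanol for 30 min. Develop the colour fully with the solids present, filter through 0.22 μm Nylon 66 and measure at 760 nm. Use identically filtered standards and reagent blanks, subtract a sample blank lacking Folin reagent, and correct for all dilutions.

As its absolute accuracy is unconfirmed, call Y a Folin-equivalent yield, and compare the two processes on that basis.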